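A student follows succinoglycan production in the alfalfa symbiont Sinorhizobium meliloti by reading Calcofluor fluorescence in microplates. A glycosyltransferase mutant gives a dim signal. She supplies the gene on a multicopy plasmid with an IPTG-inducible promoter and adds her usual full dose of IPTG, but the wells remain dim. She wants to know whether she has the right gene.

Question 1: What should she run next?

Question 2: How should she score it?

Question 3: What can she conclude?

Answer 1: Test for rescue without IPTG, and induce the same plasmid in the wild type. Leaky transcription from many copies may provide sufficient enzyme, while a surplus can imitate the deletion. Using uninduced starters, fill wells with both backgrounds, each carrying gene or empty vector, at zero, intermediate and full IPTG.

Answer 2: She should record growth curves and compare blank-corrected fluorescence per cell density at the same growth phase. At each dose, percent rescue equals 100 × (C − M)/(W − M), where C is mutant plus gene, M is mutant plus vector, and W is wild type plus vector.

Answer 3: Consistent recovery without IPTG establishes complementation. If inducing the gene dims or slows the wild type relative to its vector control, dim mutant wells at that dose prove nothing. Partial recovery with a healthy wild type calls for more IPTG, and failure throughout calls for a native-promoter single copy. How often transferases cause such harm is unknown, so she needs both induced and uninduced wells.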